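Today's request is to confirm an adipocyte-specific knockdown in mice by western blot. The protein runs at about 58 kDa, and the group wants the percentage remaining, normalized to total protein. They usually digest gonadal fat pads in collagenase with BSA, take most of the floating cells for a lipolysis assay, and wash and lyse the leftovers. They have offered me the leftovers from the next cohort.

I should ask for my own piece of each pad before digestion. Once cells have been in BSA, I cannot count on washing it off. Antibody binding to albumin at 60–65 kDa could look like surviving target and disguise a good knockdown. Albumin would also pad the total protein reading, making genuine signal look smaller.

My portion will be digested and washed in albumin-free buffers, then go directly into SDS. Their portion can keep its BSA, since dropping it has not been validated for functional assays. Support for unchanged yield is sparse, so I will process a spare pad both ways, compare recovery, and see whether any band near my target follows the anti-BSA signal.

If the pads are too small to share, I will wash the leftovers thoroughly and normalize to a cellular protein. Actin is my first candidate, provided it responds linearly and the knockdown leaves it unchanged. That only repairs the denominator. If I cannot distinguish my target from the albumin band, I will not report a percentage.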